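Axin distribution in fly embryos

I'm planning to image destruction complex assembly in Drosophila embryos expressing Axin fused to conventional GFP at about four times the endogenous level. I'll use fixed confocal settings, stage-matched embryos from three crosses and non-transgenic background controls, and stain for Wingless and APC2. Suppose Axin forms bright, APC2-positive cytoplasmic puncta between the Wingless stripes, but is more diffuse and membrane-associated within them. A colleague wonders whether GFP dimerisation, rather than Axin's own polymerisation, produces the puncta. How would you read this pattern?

The telling detail is that the puncta follow the Wingless pattern, although cells inside and outside the stripes carry the same GFP fusion. Conventional GFP does dimerise, but weakly, with a dissociation constant of roughly 0.1 mM. Axin is a scarce protein, and even at four times its normal level it should be orders of magnitude below that. Tags crowded within an existing assembly could add a little stability, but something else must bring them together first. Axin already has that capacity through its polymerising DIX domain and its multivalent contacts with APC2. GFP pairing also offers no reason for Axin to move to the membrane specifically where Wingless is present, so it is an unlikely explanation for your pattern.

I would read the APC2-positive puncta as destruction complexes assembled in cells receiving little Wingless. Within the stripes, Wingless signalling recruits Axin towards the membrane, consistent with its binding to the activated receptor complex and Dishevelled, and leaves fewer cytoplasmic puncta. This is good evidence that Wingless regulates the complex's assembly and location.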